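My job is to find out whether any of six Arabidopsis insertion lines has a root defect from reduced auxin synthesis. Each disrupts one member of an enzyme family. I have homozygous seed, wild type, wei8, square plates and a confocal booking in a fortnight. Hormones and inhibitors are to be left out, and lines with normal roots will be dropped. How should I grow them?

I'm looking for partial losses, and a negative will be final. That makes the setting important, because a system with reduced capacity can look intact as long as little is required of it. I'm reminded of cells depleted of the export protein SEC23A, which lag clearly only when making lots of cargo, probably because a relative manages smaller loads.

If I default to flat plates in the light, I may be examining only my equivalent of the quiet cells. Even wei8 has roughly normal root length there, so I could throw away real mutants.

I can't reason my way from cargo to plate position, and nobody knows why the following works. Vertical growth for three dark days and four continuously lit days gives wei8 marked gravitropic defects and meristem degeneration. I'll use that at 22 °C, with both controls on every plate, then photograph the roots undisturbed and stain the tips with propidium iodide. Other weak mutants may respond differently, so positives will need auxin measurement or rescue. If wei8 looks normal, I'll drop nothing and compare orientations and light schedules until the controls separate.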